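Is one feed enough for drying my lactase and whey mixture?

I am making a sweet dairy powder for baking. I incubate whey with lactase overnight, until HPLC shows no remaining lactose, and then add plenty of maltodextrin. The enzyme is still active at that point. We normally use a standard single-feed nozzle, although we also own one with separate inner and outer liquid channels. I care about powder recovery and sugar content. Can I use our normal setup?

Yes, use the standard nozzle. Separate channels matter when a substrate must survive drying so that an unstable product forms only on rehydration. You would then send substrate through the inner channel and enzyme through the outer, to limit reaction in the slowly drying core. Your lactose is already fully converted, and the resulting glucose and galactose are what you want to collect. There is no reaction left to postpone. Dry the mixture as one feed, adjust the carrier and outlet temperature to control stickiness, and measure recovery and sugars as usual.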